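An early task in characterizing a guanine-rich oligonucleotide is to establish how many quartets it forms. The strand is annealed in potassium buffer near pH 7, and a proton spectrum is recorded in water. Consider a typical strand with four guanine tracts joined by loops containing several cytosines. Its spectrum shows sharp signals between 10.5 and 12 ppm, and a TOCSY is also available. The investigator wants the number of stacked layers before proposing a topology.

A hydrogen-bonded imino proton can be invisible if its surroundings fluctuate over microseconds to milliseconds. Loop cytosines that pair on an outer quartet have a raised pKa, and exchange between protonated and neutral pairs can erase all four neighboring iminos near pH 7. Four quartets then look like three. Cooling is unreliable, because the loop may keep moving even below 0 °C.

Instead, titrate the already folded sample, recording at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Do not reanneal, which would alter the conformer mixture. Check that the aromatic fingerprint and conformer ratios persist, since a new set of peaks suggests refolding.

Count where imino intensity is fullest, probably below pH 6. Because peaks can merge, use areas. The quartet number is A/(4a), where A is one conformer's total Hoogsteen imino area and a is its average resolved one-proton area. Confirm each layer through cyclic H1–H8 NOEs.

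Evidence for this effect is narrow and its mechanism is inferred, so the titration must show whether a particular fold is affected.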